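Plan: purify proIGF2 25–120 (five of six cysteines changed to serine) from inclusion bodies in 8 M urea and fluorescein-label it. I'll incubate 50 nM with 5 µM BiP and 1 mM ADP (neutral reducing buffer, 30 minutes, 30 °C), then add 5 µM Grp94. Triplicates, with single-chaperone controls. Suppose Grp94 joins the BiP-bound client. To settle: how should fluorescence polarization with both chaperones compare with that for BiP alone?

Polarization should be modestly higher with both chaperones than with BiP alone. Adding a Grp94 dimer takes the complex from roughly 85 kDa to roughly 270 kDa, slowing its tumbling. The rise will be limited because the BiP complex already rotates slowly relative to fluorescein's lifetime of about 4 ns, and local dye motion persists.

Could oligomerization through the remaining E-peptide mimic this rise? It would have to increase specifically upon Grp94 addition. That is unlikely with only 50 nM client, reducing conditions and a hundredfold excess of ADP-bound BiP holding it. Any pre-existing oligomers are shared by both samples, so the increase can be read as Grp94 joining.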